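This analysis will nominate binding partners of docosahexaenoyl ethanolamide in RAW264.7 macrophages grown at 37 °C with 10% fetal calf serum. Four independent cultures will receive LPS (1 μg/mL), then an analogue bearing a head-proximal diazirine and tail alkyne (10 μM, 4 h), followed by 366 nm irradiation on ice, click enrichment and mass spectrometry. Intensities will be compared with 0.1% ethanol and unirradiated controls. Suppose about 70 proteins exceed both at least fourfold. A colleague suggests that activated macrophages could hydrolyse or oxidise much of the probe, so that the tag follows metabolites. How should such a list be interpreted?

Your colleague's concern depends on how turnover compares with supply, and on whether the products could pass both controls. At 10 μM, you have roughly 10 nmol of probe per million cells, assuming a millilitre of medium and 0.1 to 0.2 mg of cell protein. Taking a rough hydrolysis rate of 10 to 100 pmol per minute per milligram, four hours would consume about 0.2 to 5 nmol. Serum albumin lowers the free concentration and replenishes the cells, so hydrolysis could be appreciable but is unlikely to exhaust the probe.

More importantly, with the diazirine on the ethanolamine side, hydrolysis separates it from the alkyne. The head fragment can crosslink but cannot be enriched. The tail can acylate proteins, but does so equally without UV, so those proteins fail your unirradiated comparison. Hydrolysis therefore mainly costs sensitivity.

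Oxidation could preserve both tags, and LPS does induce COX-2. However, prostanoid output over this period is roughly tenths of a nanomole per million cells, and that is from arachidonate, a better substrate. Oxidised probe is likely to be a few percent of the supply, and its greater polarity favours escape into the medium. It would need much stronger binding than the parent to dominate a hit, which is possible for an individual protein but unlikely across seventy. Reactive oxidation products that attach during incubation also appear in the unirradiated control.

I would read the list as about 70 candidate partners, photolabelled mostly by probe with its amide intact. Metabolism is unlikely to overturn that reading. As with any lipid photoprobe, labelling shows proximity and will include some membrane neighbours, so competition with untagged docosahexaenoyl ethanolamide is the natural next step for choosing which to pursue.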